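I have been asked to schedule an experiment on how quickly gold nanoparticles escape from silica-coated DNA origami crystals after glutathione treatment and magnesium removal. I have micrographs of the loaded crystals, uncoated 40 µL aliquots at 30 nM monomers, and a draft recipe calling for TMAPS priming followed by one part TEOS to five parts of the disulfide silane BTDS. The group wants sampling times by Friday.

Ordinarily I would trust a mostly BTDS feed to give cleavable shells, but TEOS probably builds an uncleavable network first, leaving me no disassembly to time. I will omit TEOS. Each aliquot gets 0.75 µL of TMAPS (1:9 in methanol) and 30 minutes of shaking at 4°C, then 1.9 µL of undiluted BTDS, eight hours of stepwise warming to room temperature, and overnight shaking. Results vary between labs, so before choosing sampling times I will confirm that reduced crystals collapse without magnesium while unreduced ones survive.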